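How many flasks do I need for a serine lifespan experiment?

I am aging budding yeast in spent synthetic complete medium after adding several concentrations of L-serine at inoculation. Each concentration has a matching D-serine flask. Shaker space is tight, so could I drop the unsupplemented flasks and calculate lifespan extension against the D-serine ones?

The usual approach treats the mirror isomer as a blank, but that subtracts away real benefit. Although D-serine looks inactive at 5 mM, it extends lifespan at 10–30 mM, less strongly than L-serine. It does so without replacing the nutrient or, at 10 mM, shifting pH, so eliminating those explanations cannot validate your blank.

Keep the unsupplemented flasks. At every dose, estimate L minus untreated (total benefit), D minus untreated (control activity) and L minus D (stereospecific advantage), with confidence intervals. The evidence covers one strain and medium, so your threshold may differ.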